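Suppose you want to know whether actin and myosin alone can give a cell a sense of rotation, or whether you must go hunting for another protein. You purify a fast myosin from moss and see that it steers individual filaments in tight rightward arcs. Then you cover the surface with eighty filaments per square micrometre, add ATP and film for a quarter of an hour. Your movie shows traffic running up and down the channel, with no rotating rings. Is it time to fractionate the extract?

Not yet, because your generous loading could explain the missing rings. Filaments must turn out of the streams that perfusion sets up, and crowding seems to keep them in. Even another half hour might reveal only a scattered few.

So come down to about fifteen per square micrometre, counting labelled filaments and dividing by area and labelled fraction. Bind, wash, add ATP, and look for lasting rings after ten minutes. Fifteen is a guide drawn mostly from one motor, so try either side before you invoke a missing protein.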